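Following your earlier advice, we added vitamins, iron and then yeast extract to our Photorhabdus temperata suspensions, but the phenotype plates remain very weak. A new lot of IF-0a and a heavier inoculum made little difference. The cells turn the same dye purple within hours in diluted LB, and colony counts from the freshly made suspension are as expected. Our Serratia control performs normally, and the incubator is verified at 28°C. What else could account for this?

I suspect IF-0a itself, which can inhibit Photorhabdus growth and respiration even with supplements. I should have suggested replacing it first.

Try ammonium-free M9 (12.5 mM Na₂HPO₄, 22 mM KH₂PO₄, 8.5 mM NaCl, 2 mM MgSO₄, 0.1 mM CaCl₂, pH 6.8) with 1× Dye Mix A. For carbon plates, add 0.05% Casamino Acids, since Photorhabdus may not use inorganic nitrogen. For nitrogen plates, add 20 mM mannose instead, with glutamine as the positive control.

P. temperata may differ from its relatives, so first compare both fluids with identical dye, cell density, mannose and Casamino Acids. Fresh counts miss later viability loss, so count at 0, 4 and 24 hours on LB with 0.1% pyruvate, which helps stressed cells recover. Poorer color or falling counts in IF-0a implicate the fluid.

If both stay weak, the cells may need more amino acids. Titrate peptone or Casamino Acids from 0.01 to 0.1%, with and without mannose, and use the level giving the best contrast. Failing that, measure growth on individual substrates without dye.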